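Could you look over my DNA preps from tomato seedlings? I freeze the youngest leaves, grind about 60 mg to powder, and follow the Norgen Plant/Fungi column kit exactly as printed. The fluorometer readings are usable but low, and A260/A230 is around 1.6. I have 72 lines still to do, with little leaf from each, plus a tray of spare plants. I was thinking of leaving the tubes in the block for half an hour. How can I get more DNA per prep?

Take the tubes out of the block altogether and lyse for ten minutes at room temperature. With this CTAB-based kit, the printed 65°C step can lower recovery from young eudicot crop leaves. In tomato, expect roughly half as much DNA again without it, probably with better A260/A230.

Longer heating sounds sensible, but released DNA still has to bind the silica. Heat may dissolve extra polysaccharides that interfere with binding. That explanation is unproven, and a half-hour incubation is untested.

1. Grind your frozen leaf finely, using no more than 100 mg.
2. Add 500 µL Lysis Buffer L and 1 µL RNase A, and vortex for 20 seconds.
3. Leave the tubes at about 25°C for 10 minutes, inverting two or three times. Keep them off cold surfaces, where CTAB can precipitate.
4. Mix in 100 µL Binding Buffer I and put them on ice for 5 minutes.
5. Spin through the filter column for 2 minutes at 20,000 × g, then complete the kit procedure.

This advice rests on one laboratory's work, so use your spare tray to confirm it. Divide about ten frozen powders into equal masses and lyse one portion at each temperature, changing nothing else. Measure by fluorometry, calculate the fold change as exp(mean(ln(unheated yield / heated yield))), and apply a Wilcoxon signed-rank test. Do not stop at five pairs, which cannot reach two-sided significance at 0.05. Look for A260/A230 near 2.0–2.2 and an intact high-molecular-weight band on a gel.

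Then extract the 72 lines and dilute each according to its own reading. If you later move to a grass or an SDS-based kit, start from 65°C again, because omitting heat there can cost you DNA.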